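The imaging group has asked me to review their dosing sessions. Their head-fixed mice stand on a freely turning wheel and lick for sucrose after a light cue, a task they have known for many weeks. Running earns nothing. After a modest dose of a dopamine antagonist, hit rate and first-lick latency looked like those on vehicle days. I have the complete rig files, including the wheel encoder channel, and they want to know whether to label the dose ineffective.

I cannot settle that from licking. An extensively trained response with a cue to trigger it may withstand blockade that already reduces self-initiated movement. These mice could be answering every light promptly and running much less. Hit rate and latency both sample the trained response, so their agreement adds little.

The wheel gives me the spontaneous measure I need. For each session, I will convert encoder counts to distance and divide by recorded minutes. I will repeat that for the gaps between trials, so that stopping to drink does not cloud the comparison. Then I will subtract each mouse's vehicle value from its drug value, using the same time window after injection. I must also check that they run enough on vehicle for a decline to show.

If running drops, my label will be "active, with cued licking preserved", and I will suggest confirmation with another antagonist at that receptor. Protection by training is only a plausible explanation, and which behaviour gives way first needs establishing on this rig.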